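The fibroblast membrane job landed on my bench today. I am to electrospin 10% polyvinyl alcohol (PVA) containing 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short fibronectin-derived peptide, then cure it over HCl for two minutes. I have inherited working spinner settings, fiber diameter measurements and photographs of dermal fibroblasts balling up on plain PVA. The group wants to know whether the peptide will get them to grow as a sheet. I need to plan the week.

What will hold the peptide in once these membranes get wet? It is only mixed in, and the acid cure stabilizes the fibers without anchoring it. If I begin with water or medium, it will seep away over a day. The membranes would look fine, the cells would clump, and I would wrongly blame the peptide. A higher loading or a soak in 1 M HCl would not save them. Strong base has to come before any wash.

On Monday I will spin, cure promptly and store everything dry under vacuum. That evening, with eye and skin protection, I will lower the dry membranes directly into 1 M NaOH for 12 hours at room temperature. Peptide-free membranes get their own identical bath, because alkali alone can change adhesion.

On Tuesday I will keep changing the wash medium until its pH holds at the fresh value. Then I will mount the membranes in eight-well plates for 12 hours of ultraviolet exposure.

On Wednesday they get 6 hours in DMEM at 37 °C, followed by 50,000 cells in 500 µL per well. A few hours later I will shake one plate at 50 rpm for 10 minutes and quantify attached and floating cells. Neither undisturbed attachment nor proliferation would separate the groups well. Through Friday I will watch a second plate for layers versus aggregates.

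Alongside this, I need a fluorescent-peptide batch split between water and NaOH for 24 hours. I will read liquids and membranes against pH-matched standards, include dye alone in alkali, and confirm that treated pieces release little over a further day in water.

Follow-up work includes a loading series and competition with 100 µg/mL soluble peptide, which should reduce attachment while a scrambled version should not. If extracts prove toxic, an aldehyde quench goes after the NaOH. These conditions are not a known optimum, and I cannot claim covalent attachment.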